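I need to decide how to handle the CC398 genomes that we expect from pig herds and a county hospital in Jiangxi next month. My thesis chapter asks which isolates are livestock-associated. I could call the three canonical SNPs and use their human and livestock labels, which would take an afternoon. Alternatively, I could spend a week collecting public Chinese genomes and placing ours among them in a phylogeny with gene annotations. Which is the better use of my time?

Most people would start with the SNP labels, and they would suffice if I only wanted to find the classic livestock lineage. But I am asking about hosts. In China a mostly animal clade types as "human" alongside the hospital MRSA clade, so I could merge the very groups I want to distinguish. That call tells me only that an isolate is outside the classic branch.

I will need a recombination-masked tree with classic livestock references and regional genomes from animals and people. I must include methicillin-susceptible ones, or I will omit most of the regional clade. Onto that I will map host, scn, chp, sak and tet(L). An incomplete immune evasion cluster plus tet(L) will support livestock association, and a complete cluster will fit a human source better.

Our pig genomes will show how common the clade is here, since the published picture runs only to 2019. If a patient's isolate lands inside it, I will write "mostly animal group" without claiming animal exposure. I am spending the week on the tree.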